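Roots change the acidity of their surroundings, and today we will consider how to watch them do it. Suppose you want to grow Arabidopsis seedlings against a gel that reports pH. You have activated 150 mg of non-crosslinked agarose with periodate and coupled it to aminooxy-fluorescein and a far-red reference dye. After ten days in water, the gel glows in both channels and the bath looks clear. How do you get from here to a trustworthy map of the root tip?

Dissolve that gel completely in DMSO, bring the polymer back out with acetone, and leave it in acetone overnight. A clear bath shows only that little dye has escaped lately. Inside, half the signal or more might still be unbound. Periodate activates only chain ends, so attached dye is scarce, and a small residue can distort your map. DMSO breaks the hydrogen bonds holding the gel together, which probably frees that residue.

Here is the bench procedure, for which you need darkness and solvent-resistant filters. Filter off the liquid and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO. Give the agarose about 90 minutes to dissolve in 20 mL DMSO. Add acetone until dense solid stops appearing. Collect it on a filter, rinse with 100 mL acetone and soak overnight in another 200 mL. Next morning, filter and rinse with 50 mL water, then 100 mL acetone. Air-dry for two days and store sealed at 4 °C.

Now test the gel itself by fluorescence recovery after photobleaching. Dissolve some in boiling water, cast at 1.5% and cover with water. Focus a confocal microscope about 100 µm above the glass, take baseline images and bleach a 10 µm spot. Watch for 500 seconds. Do this at several spots for each dye, and let one run continue for 1–2 hours.

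Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], where Ipre is the brightness before bleaching and I₀ is the brightness just afterward. The plateau estimates the mobile fraction and should be indistinguishable from zero. Save some water-washed gel as a positive control. If a purified spot refills or resists bleaching, suspect free dye and repeat the treatment.

The evidence covers few dyes, so always check yours. And finish all this before any seedling touches the gel.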